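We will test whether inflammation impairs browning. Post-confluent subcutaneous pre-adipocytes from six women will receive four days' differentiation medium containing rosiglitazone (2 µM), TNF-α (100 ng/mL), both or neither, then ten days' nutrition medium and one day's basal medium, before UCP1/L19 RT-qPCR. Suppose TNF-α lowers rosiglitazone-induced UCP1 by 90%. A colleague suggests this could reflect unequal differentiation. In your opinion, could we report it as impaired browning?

Let's ask what makes UCP1 divided by a housekeeping transcript a measure of browning. It works when we compare samples containing similar proportions of similarly mature adipocytes, because a change then means that fat cells have altered their thermogenic programme. UCP1 comes from the adipocytes, whereas L19 comes from every cell in the well.

Do our cultures meet that condition? We start with pre-adipocytes and treat them during the four days when they commit to differentiation. Rosiglitazone drives both adipogenesis and UCP1 through PPARγ. TNF-α suppresses PPARγ and C/EBPα and is a powerful inhibitor of adipogenesis, and 100 ng/mL is a high dose. We are therefore likely to compare a well rich in adipocytes with one containing many undifferentiated cells, all still contributing L19.

Could that explain a 90% fall? As a rough illustration, if 70% of cells differentiate with rosiglitazone and 7% with both agents, we get the whole result with identical UCP1 per adipocyte. Even a drop to 20% gives a fall of about 70%. Rosiglitazone may partly oppose TNF-α, and we have eleven days without the cytokine, but the induction cocktail has gone too, so cells that missed induction are unlikely to catch up. A real effect on browning could coexist with this, but our ratio cannot separate them.

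So our colleague is right, and we could not report this as impaired browning. We could say that TNF-α during differentiation reduced rosiglitazone-induced UCP1 expression, probably in substantial part by blocking adipogenesis. Let's measure FABP4, PLIN1 and adiponectin in the same cDNA and count lipid-containing cells, to see whether UCP1 falls much further than differentiation does. To test browning directly, we should differentiate the cultures identically first, then add rosiglitazone with or without TNF-α, at a dose that preserves viability and adipocyte markers.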